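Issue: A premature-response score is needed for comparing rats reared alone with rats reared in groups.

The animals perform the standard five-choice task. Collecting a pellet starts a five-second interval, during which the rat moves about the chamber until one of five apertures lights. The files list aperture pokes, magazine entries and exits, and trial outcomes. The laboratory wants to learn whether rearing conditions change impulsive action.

Most people would first count aperture pokes made before the light, and that is the right choice here.

That count can fall short when an animal must keep its snout in a port until the cue. It can then withdraw, cancel the response and return, producing frequent impulsive events that never reach a response port. These rats, however, move about during the interval. With no required hold to break, leaving and reentering the magazine cannot be scored as a canceled response.

Proceed with the conventional score. For each rat, divide premature responses by the sum of premature, correct, incorrect and omitted trials, and multiply by 100. Compare rearing conditions with a model that accounts for sex, shared cages and repeated sessions. Plot individual scores to make sure that a few extreme rats do not explain the result. Check trials completed and mean response latencies for signs of learning, motivational or motor differences. Then report the percentage of premature responses as the measure of impulsive action.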